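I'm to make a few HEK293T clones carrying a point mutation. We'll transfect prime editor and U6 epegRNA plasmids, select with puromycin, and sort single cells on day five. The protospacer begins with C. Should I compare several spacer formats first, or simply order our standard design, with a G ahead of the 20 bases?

Poor transfection is the obvious concern, but selection will remove cells that miss out.

What gives me pause is a base included only to help manufacture, which then stays on the working molecule. Any handicap it brings matters most when that molecule is scarce and never replaced. That describes editor delivered in virus-like particles, where the extra G can cut editing three- to fivefold at some targets, probably in part through weaker loading. There I'd keep to 20 nucleotides, either native or with G replacing the first base.

My cells, though, will make fresh guide and editor from plasmids for days. An added G is often tolerated under those conditions, and I need only a few clones. I'll order the standard design.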